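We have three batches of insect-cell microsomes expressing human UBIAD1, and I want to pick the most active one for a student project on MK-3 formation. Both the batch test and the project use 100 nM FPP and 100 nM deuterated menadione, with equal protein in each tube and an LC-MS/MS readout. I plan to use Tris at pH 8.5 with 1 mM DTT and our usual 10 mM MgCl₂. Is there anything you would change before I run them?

Your only donor is FPP, so keep the 10 mM MgCl₂. Added magnesium becomes a problem when these microsomes are making MK-4 from GGPP, a reaction that runs best unsupplemented. With FPP or GPP, it raises activity up to 30 mM, and you are making no comparison with GGPP.

Run the batches side by side in replicate, subtract a mock-infected blank, and choose the highest MK-3 rate per milligram of protein. Since optima are not consistent across laboratories, check magnesium and pH on the chosen batch as part of its routine characterization.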